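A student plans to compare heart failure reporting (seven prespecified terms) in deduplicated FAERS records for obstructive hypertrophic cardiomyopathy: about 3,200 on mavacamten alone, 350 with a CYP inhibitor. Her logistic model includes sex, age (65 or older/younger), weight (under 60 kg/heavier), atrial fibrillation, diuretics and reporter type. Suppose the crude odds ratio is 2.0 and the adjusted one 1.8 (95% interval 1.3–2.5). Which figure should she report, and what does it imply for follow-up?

Let's ask what separates our 350 reports from the 3,200 besides the inhibitor. Age and weight might still differ within our two-way splits. However, a split near the middle typically removes roughly two-thirds of a smooth variable's confounding, and all six covariates together only moved us from 2.0 to 1.8. Even with a lopsided weight split, we might expect a further slip to roughly 1.7. Erasing the association would take large hidden imbalances with steep effects on heart failure reporting, which is unlikely.

Next, does under-reporting cancel? It does if it depends on drug group and event separately, but not if heart failure reports come with fuller medication lists, making an inhibitor likelier to be recorded. Both groups share a drug, an indication and a monitoring programme, and adjusting for reporter type helps. We would need a nearly twofold differential to explain everything, so some inflation is more plausible than a wholly false signal. Restricting to reports that list other medication would check this.

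Finally, verapamil and diltiazem depress contractility as well as inhibiting CYP3A4. If they are common here, they could contribute appreciably, though that would change the mechanism rather than remove the safety concern.

So we report the adjusted reporting odds ratio of 1.8 (1.3–2.5), with the crude 2.0 alongside. It is a credible signal, consistent with increased mavacamten exposure, but it does not measure incidence or establish causation. It justifies case review by inhibitor, followed by a cohort or registry study with doses, timing and ejection fractions.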